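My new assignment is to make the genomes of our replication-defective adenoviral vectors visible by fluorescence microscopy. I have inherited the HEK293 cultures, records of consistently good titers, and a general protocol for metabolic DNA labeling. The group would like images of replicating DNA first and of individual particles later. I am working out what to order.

HEK293 is the detail that matters. Adenovirus replicates there without usefully incorporating ethynyl-deoxycytidine (EdC), so good titers tell me nothing about labeling. I will order 5-vinyl-2′-deoxyuridine (VdU), plus acridine orange–6-methyl-tetrazine, whose intercalation provides the reaction speed that regular tetrazine dyes lack.

I will give 50 µM VdU during hours 16–20 of infection for cell images, or from hour 4 onward for particles. After fixation, and permeabilization for cells, samples get fresh 50 µM probe in PBS for 4 hours at 37°C. First I must see viral replication compartments outshine those in VdU-free controls.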